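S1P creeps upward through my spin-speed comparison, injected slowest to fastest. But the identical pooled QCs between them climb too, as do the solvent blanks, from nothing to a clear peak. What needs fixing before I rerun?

Fix carryover first. Solvent blanks that grow a peak point to S1P building up in the LC system, and because you injected in speed order, that build-up looks like a spin effect. You can't judge the speeds from this run.

The likeliest source is the needle, seat or injection valve, since S1P sticks to metal and dissolves poorly in many washes. Try a needle wash of equal parts water, methanol, acetonitrile and isopropanol with 0.5% formic acid, for at least 10 seconds before and after injection. If that barely helps, inspect the seat and rotor seal.

Next comes retention on the column or guard, especially if the peak tails. Replace the guard, flush with an isopropanol-rich solvent at reduced flow, and extend the gradient's high-organic hold to five to ten column volumes. The third possibility is a contaminated blank, particularly if you sampled one vial repeatedly, although that alone wouldn't explain the QCs.

To separate these, inject your top standard followed by three fresh blanks in separate vials, then repeat the standard and follow it with a gradient that bypasses the injector. A peak that fades across the blanks confirms carryover. If it disappears with the injector bypassed, work on the autosampler, and if it persists, work on the column. Should cleaning fail, try a new column, ideally with inert hardware, and put two wash injections between samples.

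Also compare the rise in QC peak area with the area in the neighbouring blanks. If the QCs gained much more, check the internal standard. Both areas rising together suggests evaporation or response drift, while a falling internal standard will inflate the ratio.

Rerun once the blank after your top standard is below 20% of the lowest calibrator's area and repeated QCs stay flat. Randomise the order, with a QC and blank every six to eight samples. Your existing extracts should do if they've been kept sealed and cold.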